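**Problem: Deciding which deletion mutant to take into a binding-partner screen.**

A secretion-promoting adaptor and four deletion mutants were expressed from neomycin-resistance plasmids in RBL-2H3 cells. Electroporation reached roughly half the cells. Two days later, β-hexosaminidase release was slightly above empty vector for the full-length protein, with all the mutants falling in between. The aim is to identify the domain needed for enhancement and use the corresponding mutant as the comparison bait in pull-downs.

Repeat the electroporations, adding 0.6 mg/ml G418 from hour 24 to hour 48, before choosing a bait. Secretion from untransfected cells roughly halves your differences, making active and inactive mutants look alike. One day of selection can leave nearly nine in ten survivors expressing. Start with double the cells, treat the empty vector identically, wash, and assay equal viable numbers. Evidence for this shortcut comes from one laboratory, so verify enrichment with EGFP. Assign a domain only once the full-length protein clearly separates from vector and blots show comparable mutant expression.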